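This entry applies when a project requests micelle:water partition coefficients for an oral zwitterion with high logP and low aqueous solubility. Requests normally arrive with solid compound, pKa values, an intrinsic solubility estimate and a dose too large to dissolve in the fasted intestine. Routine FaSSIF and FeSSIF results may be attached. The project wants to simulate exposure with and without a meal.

1. Prepare taurocholate/phosphatidylcholine media at 3/0.75 mM (fasted) and 15/3.75 mM (fed). Prepare duplicates containing oleic acid/cholesterol at 0.53/0.027 and 6.5/0.72 mg/mL, respectively. This matters most, because omitting fatty acid can double apparent fasted solubility, inflating fasted exposure and masking the food effect.

2. Measure fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7. Record final pH, because it can determine whether lipid raises or lowers fed solubility.

3. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W) to the fasted and pH 5 results. S0 and Si denote neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B bile salt concentration, and W 55.6 M. Keep routine and supplemented pairs separate, because the equation ignores composition.

4. Examine the fasted residual and remaining pH values to locate model failures.

5. Simulate both states with both sets, provisionally adopting the supplemented one. Its supporting evidence is limited, so verify against fasted clinical exposure or report both. Fed exposure may be permeability-limited and insensitive to errors.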